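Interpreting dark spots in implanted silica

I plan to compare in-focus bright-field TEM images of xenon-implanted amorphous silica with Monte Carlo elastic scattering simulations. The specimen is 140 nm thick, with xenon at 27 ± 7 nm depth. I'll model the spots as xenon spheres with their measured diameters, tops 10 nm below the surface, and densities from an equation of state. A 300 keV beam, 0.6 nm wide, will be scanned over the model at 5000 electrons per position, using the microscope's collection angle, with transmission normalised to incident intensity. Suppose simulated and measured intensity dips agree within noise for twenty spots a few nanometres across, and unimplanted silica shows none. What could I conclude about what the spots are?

A misleading match would have to arise from something the unimplanted control cannot test. One candidate is the assumed depth, which places a typical sphere roughly 15 nm too shallow. However, the dip depends mainly on scattering outside the collection angle, and moving the sphere leaves the material along the beam path unchanged. At 300 keV, broadening through the whole foil is only around a nanometre, and this depth error changes it by a small fraction. That is too little to misidentify spots several nanometres wide.

Another candidate is implantation damage, also absent from the control. Empty cavities would appear bright in focus, though, and silica densified by a few percent over a few nanometres would give very little contrast. Dense xenon explains localised darkening much more readily.

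Finally, diameter and density errors can partly compensate, since contrast depends on the amount of xenon along the path. This limits the precision of the density without making dilute gas a plausible alternative.

The agreement would therefore support identifying the spots as condensed xenon precipitates, with densities broadly consistent with the equation of state. It would not establish their individual depths, exact pressures, or whether they are liquid or solid.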